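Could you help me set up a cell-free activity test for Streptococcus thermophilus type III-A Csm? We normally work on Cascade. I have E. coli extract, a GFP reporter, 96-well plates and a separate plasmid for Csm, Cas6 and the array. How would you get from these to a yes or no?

You're moving an assay between kinds of effector, and timing habits tend to travel along unexamined. Letting a protein accumulate first also ages the reaction, and different proteins can respond in opposite ways.

Such a lead improves Cascade repression, yet can eliminate repression by Ligilactobacillus salivarius Csm. With the cause unknown, I can only suspect that yours behaves likewise, but if so you'd get a false no.

Begin with all plasmids together, using 1 nM effector and 0.5 nM reporter, and follow fluorescence for 16 hours at 29°C. Include several targets early in the transcript, as a late one may hide an active complex, and treat a negative as inconclusive. Should you want pre-expression later, first run a working guide on both schedules, each with its own nontargeting control. That should show whether your complex tolerates it.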